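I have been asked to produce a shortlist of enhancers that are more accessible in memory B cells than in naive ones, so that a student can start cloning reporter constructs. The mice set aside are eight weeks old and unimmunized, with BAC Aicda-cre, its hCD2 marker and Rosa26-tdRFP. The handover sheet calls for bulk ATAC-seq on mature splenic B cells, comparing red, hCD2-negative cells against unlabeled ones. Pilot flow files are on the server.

A rushed shortlist could miss real memory enhancers, because I might be comparing mostly naive cells with other naive cells. This driver can flip the reporter during B-cell development while hCD2 stays undetectable. The marked cells remain red after losing CD93, so a mature gate keeps them, and their chromatin would dilute the memory signal.

My first job is therefore in the pilot files. For every mouse, I need b, the red fraction of T2 cells, and f, the red fraction of mature cells outside germinal centers. With steady labeling and equal survival, b/f approximates the developmental share. If it approaches one, color alone is nearly useless. Cre-negative controls cannot answer this. Other groups' experience is mixed, so I need our own value, measured again for any new age, reporter or driver.

Next I need a sort that demands more than color. I will gate live singlets, dump CD3⁺ cells because some T cells carry label, and keep CD19⁺B220⁺CD138⁻ events. Successive CD93⁻CD43⁻, CD38⁺GL7⁻ and tdRFP⁺hCD2⁻ gates will define the parent population. From it, I will take IgM⁻IgD⁻ cells, with IgG or IgA confirmation if possible.

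If the student wants unswitched memory too, I will exclude marginal zone cells and make separate libraries from IgM⁺ cells positive for CD73, CD80 or PD-L2. I must note that the shortlist will not represent marker-negative memory.

Numbers will be tight. I will combine mice for each replicate instead of relaxing the gates. My fallback is to immunize, wait four weeks or longer and sort with an antigen probe.

Before making libraries, I will compare JH4 intron mutations against unlabeled naive and germinal center cells. I want the fraction of sequences mutated, since a small minority can inflate the average, and even that only shows enrichment. Then I can call differential peaks and rank enhancers.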